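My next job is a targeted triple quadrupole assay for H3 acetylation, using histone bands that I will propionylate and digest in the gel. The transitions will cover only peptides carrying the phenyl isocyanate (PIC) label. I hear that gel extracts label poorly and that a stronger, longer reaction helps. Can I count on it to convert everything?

I can count on more extensive labeling, but it may still be incomplete. The in-solution recipe, 1% for an hour, would leave an appreciable share of my peptides unlabeled, and my transitions would never see that share. Since the stronger reaction is established for gel-extracted histones, I have good reason to use it, provided I don't claim total conversion. In the fume hood, I will add 3 µl of fresh 5% PIC in acetonitrile to each 10 µl of peptides buffered at pH 8.5, then allow 90 minutes at 37 °C.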